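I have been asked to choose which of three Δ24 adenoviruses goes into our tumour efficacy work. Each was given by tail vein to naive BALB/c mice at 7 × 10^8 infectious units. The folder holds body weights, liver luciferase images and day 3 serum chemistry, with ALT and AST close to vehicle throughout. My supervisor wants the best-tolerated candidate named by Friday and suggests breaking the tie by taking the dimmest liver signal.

I can't rank these yet. Day 3 tells me about injury linked to viral gene expression in the liver, which can be severe, so those values are useful. But incoming capsids can kill Kupffer cells within an hour, and the enzyme rise that follows may be gone by day 2. My tie could be hiding that, and a few-fold difference in luciferase won't reveal it.

I'll request fresh mice, including vehicle controls, and bleed them all at 12 hours and again at 48–72 hours. I need AST and LDH as well as ALT, because early ALT may rise similarly with every capsid. LDH only hints at Kupffer cell death, so I'd like flow cytometry on extra animals at 12 hours. I also need particle counts, since matched infectious doses can conceal unequal capsid loads.

For each time, I'll run one-way ANOVA with Tukey's test between candidates, then check the ranking against weights and clinical signs.

Evidence for an early-only pattern is thin and labs disagree, so I'll first pilot 6, 12, 24, 48 and 72 hours. On Friday I'll propose that.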